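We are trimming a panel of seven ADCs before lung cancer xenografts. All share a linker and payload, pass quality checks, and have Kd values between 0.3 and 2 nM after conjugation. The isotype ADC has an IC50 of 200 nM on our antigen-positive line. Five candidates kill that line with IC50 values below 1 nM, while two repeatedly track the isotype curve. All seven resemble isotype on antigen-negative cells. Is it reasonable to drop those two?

Yes, drop them. A match to isotype is misleading when background killing occurs at concentrations too low for the antibody to occupy its target, as can happen with a moderate binder carrying a very potent payload. Your isotype IC50 is a hundred times your weakest Kd. Occupancy there, estimated as C/(C + Kd), is 200/202, or about 99%. Both conjugates had a wide concentration range in which to bind and kill specifically, and neither did. Poor uptake or unproductive trafficking could explain that, but you need not settle the cause to make this decision.

Take the five selective conjugates forward. Their loss of advantage on antigen-negative cells supports killing through the target. If you cannot accommodate five, retain different epitopes and what affinity range you have.

Run the xenografts with vehicle and isotype ADC controls, using equal molar doses and comparable drug loading. Include dose levels about threefold apart, and allow six to seven weeks for regrowth. Pick the lead on sustained control at the lower doses together with tolerability.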